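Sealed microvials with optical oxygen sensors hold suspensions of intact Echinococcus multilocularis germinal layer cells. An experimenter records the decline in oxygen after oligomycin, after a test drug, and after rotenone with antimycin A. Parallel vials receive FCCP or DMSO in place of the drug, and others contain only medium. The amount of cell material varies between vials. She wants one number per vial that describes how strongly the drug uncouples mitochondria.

Use F = (A − B) / B, where B and A are the oxygen consumption rates immediately before and after the drug.

To derive this, write B = M + N, the sum of mitochondrial and other consumption. Uncoupling adds U, giving A = M + N + U.

The inhibitors leave R = N + sM, where s is the fraction of M that persists. The conventional denominator is therefore B − R = (1 − s)M, which equals M only when inhibition is complete.

In these cells, s can be near one even though uncouplers work. The denominator then approaches zero, or turns negative if U also persists. R cannot identify N.

By contrast, F = U / (M + N) requires no such separation, and the amount of cell material cancels. B must comfortably exceed the medium-only rate.

Since other reactions could also raise A, confirm any rise above DMSO by showing reduced membrane potential with TMRE.

The insensitivity rests on one laboratory's report. Check it against vehicle, with stocks proven on mammalian cells, and subtract conventionally if a clear lower plateau appears.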